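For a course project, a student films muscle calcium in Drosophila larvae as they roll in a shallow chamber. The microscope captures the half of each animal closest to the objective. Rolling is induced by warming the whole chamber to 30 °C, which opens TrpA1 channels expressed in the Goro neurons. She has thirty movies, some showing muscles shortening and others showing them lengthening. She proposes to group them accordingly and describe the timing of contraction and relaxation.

**1. Under what conditions would the trigger be expected to favor one group?**

This happens when light arriving through the objective activates nociceptors. The animal rolls toward that input, so a shallow view usually contains muscles contracting into the C-bend, and relaxation is seldom captured.

**2. Does that concern require her to change her plan?**

It does not. Her trigger is mild, even warmth acting on command neurons downstream of the nociceptors. It delivers no noxious cue from the direction of the objective. She can use both groups as proposed, reporting how many movies fall in each, without applying a correction or assuming any particular ratio.

**3. How should she obtain the timing?**

She should find t0, when the ventral midline of a middle segment is centered, and T, the time until that happens again. Each frame then receives the value phase = (t − t0)/T. After noting each roll's direction, she reads onsets from the contracting movies, looking for muscles that brighten as they shorten, and describes relaxation from the remaining movies.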